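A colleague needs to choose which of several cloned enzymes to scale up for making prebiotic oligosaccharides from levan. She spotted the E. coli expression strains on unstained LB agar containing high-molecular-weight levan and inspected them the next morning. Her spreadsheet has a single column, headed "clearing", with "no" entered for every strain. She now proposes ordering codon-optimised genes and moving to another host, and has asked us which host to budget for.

Hold the order, because the spreadsheet does not show that expression failed. Partly digested levan can make agar cloudier, and a highly active endo-levanase clone can produce a wide turbid halo with no clearing. Clear agar probably appears only after longer fragments are also hydrolysed. She may already own a suitable strain, and should repeat the screen as follows.

1. Pour LB agar with 5 g/L high-molecular-weight levan, dialysed to remove small sugars. Add 0.5 mM IPTG if the constructs need it.
2. Spot 5 µL of each overnight culture and an empty-vector strain. If purified endo-levanase is available, spot about 20 µg in 5 µL, which may give a clear centre with a cloudy rim.
3. Leave the plates overnight at room temperature. Give turbidity and clearing separate columns, and count either as a candidate positive. This is the essential correction.
4. Take plugs beneath the growth, inside each zone, at its border and far away, including control plugs. Melt them at 100°C.
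5. Load 0.5 µL of each on a silica thin-layer plate beside levan, fructose, sucrose, 1-kestose and nystose.
6. Develop twice in chloroform, methanol and water (90:65:15 by volume) in a fume hood.
7. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heat at 120°C for 10 minutes.

Uncut levan remains at the origin. A ladder absent from distant and control plugs supports the endo-cleavage she needs. Fructose alone suggests exo-cleavage, but lengthy endo-digestion also accumulates fructose and disaccharide, so settle doubtful cases with a liquid time course.

She should choose among confirmed strains by initial reducing-sugar release, since halo clarity is no measure of rate. The plate appearances are documented for only one enzyme and one levan of roughly 5 MDa, so her first chromatogram must also validate the scoring. A new host is worth pricing if plugs and lysates both show no activity.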